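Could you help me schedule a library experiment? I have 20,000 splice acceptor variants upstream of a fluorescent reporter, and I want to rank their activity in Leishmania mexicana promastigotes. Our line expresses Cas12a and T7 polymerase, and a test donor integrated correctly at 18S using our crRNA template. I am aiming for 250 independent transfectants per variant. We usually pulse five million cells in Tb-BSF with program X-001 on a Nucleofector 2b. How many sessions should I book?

Transfectant yield depends on two separate gains that multiply. Cutting the locus gives about 25-fold, and Lonza's Basic Parasite Nucleofector kit gives roughly another 20-fold over Tb-BSF on the same program. You have only the first, so your five million transfectants would take well over a thousand routine pulses.

Buy the kit and load it densely. At 10⁸ cells and about 1% efficiency, you need five cuvettes, so order ten and book a pilot and one main session.

For each, heat-sterilize 10 µg of linearized donor with 10 µg of crRNA template in 20 µL of water. Wash 10⁸ cells in Tb-BSF, resuspend in 100 µL of kit reagent, add the DNA and pulse once on X-001 in the kit's cuvette. Recover in 20–50 mL, adding donor selection after six hours while maintaining Cas12a selection. Always passage more than five million viable transfectants.

The kit's advantage has little independent confirmation, so run limiting dilutions on both pilot and pool before appreciable growth. Calculate efficiency as −ln(fraction of empty wells) ÷ input cells per well, adjust the cuvette number, and sequence the pool against your plasmids.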